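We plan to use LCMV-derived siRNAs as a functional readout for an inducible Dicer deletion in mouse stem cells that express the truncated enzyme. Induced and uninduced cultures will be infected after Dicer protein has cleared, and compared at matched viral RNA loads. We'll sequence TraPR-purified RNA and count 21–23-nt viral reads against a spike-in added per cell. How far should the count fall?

The obvious worry is that losing Dicer also depletes the miRNAs normally used for normalisation, but your spike-in avoids that. More troublesome is judging disappearance from everything left at a particular size. If a second species sits there and ignores the treatment, complete loss looks partial. Knockouts in malaria parasites can look incomplete for this reason, when what is probably a piece of tagged Cas9 runs alongside the tagged target on a blot.

Your equivalent is a group of RNAs from LCMV's 5′ ends, each with a non-templated G. They occur even in Dicer-knockout cells and are retained by TraPR. Although they centre on 20 nt, longer members enter your window. If TraPR still recovers them after Dicer loss, the count will fall to a floor above zero, which you could mistake for residual Dicer activity. I can't predict the height of that floor.

Map 18–32-nt reads locally against host and virus with complete termini, counting multimappers once. Allow up to three soft-clipped bases and include them in read length. Flag reads beginning at any segment end with the additional G, and follow them as a separate series. Keep the other terminal reads, because they include much of the likely siRNA signal. The filter may remove some true Dicer products, so show both totals. With successful deletion, the unflagged 22-nt peak should disappear from both strands while the flagged RNAs may persist, although Dicer loss can lower Argonaute levels and so reduce their recovery.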